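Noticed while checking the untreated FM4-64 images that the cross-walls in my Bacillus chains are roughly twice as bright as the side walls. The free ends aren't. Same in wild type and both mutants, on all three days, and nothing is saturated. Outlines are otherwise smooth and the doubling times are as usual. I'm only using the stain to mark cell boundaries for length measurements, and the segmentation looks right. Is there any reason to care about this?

No, this is what healthy Bacillus chains should look like. Each cross-wall has two membranes, one from each neighbouring cell, lying too close together for the microscope to resolve, so you get about twice the signal. Side walls and free ends have only one. A few cross-walls may look fainter or incomplete because they are still forming.

For length measurements, the bright cross-walls are helpful. Put the boundary at the centre of the bright line, and use the same rule in all three strains for when a forming septum counts as two cells, since that choice can shift the mean length. As your segmentation already looks right, carry on with the measurements.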